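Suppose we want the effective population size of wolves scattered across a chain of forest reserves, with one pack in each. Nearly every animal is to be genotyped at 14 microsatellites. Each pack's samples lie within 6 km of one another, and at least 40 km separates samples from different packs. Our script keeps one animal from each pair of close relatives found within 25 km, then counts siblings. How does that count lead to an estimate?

The natural first move is to run the script unchanged, and here that is right.

Fewer parents make shared parentage more frequent, so more sibling pairs imply a smaller effective size. Oversampling families inflates that frequency, hence the removal of nearby kin. In densely sampled wolves, widening removal from 10 to 25 km lowers the estimate by roughly 40%, but that requires the wider distance to remove additional animals.

Here no pair lies between 6 and 40 km apart. Both distances therefore retain exactly the same wolves. Run the script at 25 km.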